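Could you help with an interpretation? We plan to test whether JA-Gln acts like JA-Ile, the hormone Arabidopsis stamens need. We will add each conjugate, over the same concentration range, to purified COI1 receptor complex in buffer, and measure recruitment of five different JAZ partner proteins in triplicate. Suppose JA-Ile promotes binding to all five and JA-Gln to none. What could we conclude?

When an added compound does nothing, I first ask whether it met its target, since anything enclosing the target can make a potent molecule seem inert. That is probably why spraying jasmonate-deficient plants misleads. Methyl jasmonate restores fertility, but even JA-Ile essentially fails, with the anthers shut inside buds. A candidate's failure there means nothing unless identically delivered JA-Ile works.

That explanation requires something to cross, however, and your proteins are free in the same buffer as the conjugates. No sepal, cuticle or membrane separates them, and the JA-Ile response would show that they function.

Run the assay as planned and take the negative at face value. You could report that, at these concentrations, JA-Gln does not detectably promote COI1 binding to these five JAZ proteins, whereas JA-Ile does.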